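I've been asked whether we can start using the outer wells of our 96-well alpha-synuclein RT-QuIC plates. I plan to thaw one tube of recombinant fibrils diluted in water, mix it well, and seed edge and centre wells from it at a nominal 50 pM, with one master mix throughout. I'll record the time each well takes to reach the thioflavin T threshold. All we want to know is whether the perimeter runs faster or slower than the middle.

The thawed tube deserves a moment's thought. There is an RT-QuIC assay in which a single freeze and thaw makes water dilutions of recombinant alpha-synuclein fibrils seed markedly sooner, especially at low doses like mine. That would matter if I read these wells against a freshly diluted curve, because I could overstate their seed mass. It would also matter if the edge got thawed seed and the centre got fresh.

But every seeded well is fed from the same tube. Whatever freezing did to its contents applies to both positions, and I'm not converting any lag into an amount. So the plain comparison is valid, and a fresh dilution would add nothing to it.

What the job needs is even dispensing. I'll keep the tube mixed, alternate between edge and centre so that loading order doesn't track position, and put unseeded controls in both regions. Then I'll apply one threshold and compare the two groups of lags against their well-to-well scatter. I'm going ahead with the one thawed tube.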